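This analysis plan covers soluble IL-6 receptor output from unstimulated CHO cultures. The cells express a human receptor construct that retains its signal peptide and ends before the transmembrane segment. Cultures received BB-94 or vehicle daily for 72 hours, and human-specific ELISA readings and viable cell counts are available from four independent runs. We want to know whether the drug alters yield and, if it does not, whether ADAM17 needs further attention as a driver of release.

We will normalize receptor output to viable cell number and report the ratio of BB-94 to vehicle, paired by run, with a 95% confidence interval. A negative inhibitor result cannot exclude ADAM17 when a membrane-anchored receptor is shed constitutively over days. This construct, however, has no membrane anchor and leaves by ordinary secretion, so there is no shedding step for the drug to miss. A narrow interval around one will therefore be read as no meaningful effect on yield, and no ADAM17 knockdown will follow.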